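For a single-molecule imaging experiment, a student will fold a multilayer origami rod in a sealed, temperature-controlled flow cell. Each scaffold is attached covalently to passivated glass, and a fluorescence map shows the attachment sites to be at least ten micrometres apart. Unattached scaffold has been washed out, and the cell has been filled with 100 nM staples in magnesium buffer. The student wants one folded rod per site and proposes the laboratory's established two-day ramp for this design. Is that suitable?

The usual approach is to cool slowly over a broad range, and its flaw in free solution is that finished structures spend many warm hours meeting one another. Whether that matters here follows from the two processes involved.

Folding combines one scaffold with excess staples. Treating it roughly as first order, the folded fraction at a fixed temperature is f = 1 − exp(−t/τ). After about 3τ, folding is 95% complete, and waiting adds little. Within the right few degrees, even complex designs can finish in 1–4 hours.

Association requires two structures. Its rate is roughly kc², where c is the concentration of mobile, folded objects. This loss continues after folding ends, which is the likely reason long ramps give more multimers, although the evidence is qualitative and covers few designs.

For free structures, one therefore needs the window and its plateau times. Scattering reveals both, because it grows with particle mass and folding roughly doubles the scaffold's mass. One would set a fluorometer's excitation and detection to 350 nm, denature at 65–67 °C, and cool in 1 °C steps of about 30 minutes. Steps with large rises would receive 10–30 minutes if fast, or about an hour if still climbing. The program would be 15 minutes at 67 °C, those steps, and quick cooling to 4 °C. A gel and imaging would follow, since aggregates scatter as well.

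In this flow cell, however, every scaffold is covalently anchored, its neighbours are far beyond the reach of a folded rod, and free scaffold has been removed. Thus c is effectively zero, and so is the association rate. Staples can still diffuse to each site, but rods cannot meet, however long they remain warm.

Shortening the program would save time but prevent no multimers. The student should run the established two-day ramp, wash out the excess staples and image the sites as planned.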